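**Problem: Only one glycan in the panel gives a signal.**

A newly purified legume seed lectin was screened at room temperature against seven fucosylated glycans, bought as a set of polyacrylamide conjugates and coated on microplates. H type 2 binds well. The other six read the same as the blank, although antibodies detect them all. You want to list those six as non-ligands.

**Remedy:** Retest every glycan as both an albumin and a polyacrylamide conjugate, because a ligand can bind on one and look blank on the other. Antibody detection does not show that your lectin can reach it. Coat at about 10 µg/ml, subtract each bare carrier's signal, and assay at 4°C and room temperature. Check the pattern on phenotyped saliva too. List a glycan as showing no detectable binding only if all four conditions fail, controls work and saliva does not contradict this. How often one carrier misses a ligand is unknown.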